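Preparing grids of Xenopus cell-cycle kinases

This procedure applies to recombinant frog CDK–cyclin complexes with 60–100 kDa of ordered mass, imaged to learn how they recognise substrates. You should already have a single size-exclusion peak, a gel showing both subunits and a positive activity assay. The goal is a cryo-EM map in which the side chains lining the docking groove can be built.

A rushed reconstruction can stretch the groove into streaks, because these complexes may nearly all freeze facing one way. Where yours or a relative shows this bias, follow these steps from the first session.

1. Dilute to 0.4 mg/mL. This spares protein, whereas detergent often demands several times more.
2. On ice, add 200 µM of the cyclin B1-like additive peptide (21 residues, five lysines). It may broaden views by competing for the air–water interface, although that is unproven.
3. Reserve an untreated aliquot, because neither the size of the benefit nor the best dose is established.
4. Freeze both identically on holey gold grids so that the comparison is fair.
5. Process at least 500 movies each through 2D classification and 3D refinement. Compare angular distributions and directional resolution, because sharp classes alone can conceal missing views.
6. Collect fully only when coverage is broad and density unstreaked. Tilting is a weak fallback, since one view at 30° samples half of Fourier space.
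7. Question extra density in the groove, because additive could be mistaken for substrate.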